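Whatever is lightly fastened can be moved by the experiment meant to observe it. Cancer biologists measure digestion as dark holes in fluorescent gelatin. But brain tumour cells short of the kinase Pyk2 can tear that film, probably through stronger traction, and the extra holes can conceal a real fall in digestion.

Surface chemists deposit ionic liquids on a thin carbon layer to see how they wet it. At high doses the liquid pushes the carbon aside, and some droplets end up on the underlying support. In both fields, the instrument faithfully measures an arrangement that is no longer the intended one.

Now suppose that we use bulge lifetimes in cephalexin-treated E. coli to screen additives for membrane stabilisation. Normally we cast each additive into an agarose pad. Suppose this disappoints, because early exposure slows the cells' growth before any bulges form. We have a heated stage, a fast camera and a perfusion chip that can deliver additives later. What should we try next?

The chip solves the timing, but introduces a force on something fragile. For film or coating, read bulge; for traction or invading liquid, read flow. Those analogies won't tell you which way the error goes. You need to know that a bulge bursts because it keeps enlarging, and that one pulled off its cell stops enlarging and persists. Beside your pad values, an inert additive could become a hit.

Try the chip, then, but give it its own baseline. Even 0.2 μL/h can prolong lifetimes, with detachment probably contributing, although its share is unknown. Run an additive-free switch with the same drug and flow. Film every two seconds or faster, and classify detachment separately from rupture. Don't just discard those bulges as you would spoiled carbon, because long survivors have more opportunity to detach. For every additive, show the detached fraction and the lifetimes with and without them.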